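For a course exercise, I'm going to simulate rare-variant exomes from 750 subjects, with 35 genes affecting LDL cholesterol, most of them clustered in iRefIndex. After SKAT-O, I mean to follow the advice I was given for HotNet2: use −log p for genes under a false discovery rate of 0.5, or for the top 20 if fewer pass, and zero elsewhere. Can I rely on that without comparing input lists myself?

Yes, you can use that cutoff as it stands. It is known to work for underpowered, simulated rare-variant traits with 10–50 causal genes mostly clustered in iRefIndex, and your exercise fits. The obvious alternatives do worse. A false discovery rate of 0.05 costs sensitivity or leaves HotNet2 short of the 20 genes it needs, while heating 50 or 100 makes most reported genes false. Comparing longer lists against random genes of similar degree becomes necessary when you move to real exomes or another network.

You will usually end up using the top 20. At your cohort size, precision can approach 90%, but that is optimistic because it assumes the edge threshold, δ, was chosen with the causal genes known. Tell the class to expect a higher proportion of true genes than in SKAT-O's top-ranked list, with no gain in the share of the 35 recovered.

Write down how you will set δ, and go ahead with the input rule you have.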